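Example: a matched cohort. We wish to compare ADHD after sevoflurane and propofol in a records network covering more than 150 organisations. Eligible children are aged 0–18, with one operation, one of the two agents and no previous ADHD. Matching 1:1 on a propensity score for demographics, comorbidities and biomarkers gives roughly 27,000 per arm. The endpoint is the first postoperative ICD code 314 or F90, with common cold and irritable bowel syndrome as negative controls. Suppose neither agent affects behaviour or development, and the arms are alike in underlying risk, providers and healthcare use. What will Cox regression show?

The hazard ratio for ADHD should be close to 1, with a 95% confidence interval that will usually include 1. The same is expected for common cold and irritable bowel syndrome.

With no drug effect and equal underlying risk, children in both arms acquire diagnoses at the same rate. A single code will admittedly capture some provisional or mistaken diagnoses, but these could create an association only if they were recorded more often after one agent. Here the arms share providers and patterns of healthcare use, so false cases accumulate equally in both. Such errors can inflate the apparent incidence and dilute a real effect, but there is no effect here to dilute.

What remains is sampling variation, which depends on the number of events. If, for illustration, 3% of children received a code, there would be about 800 events per arm, giving an interval of roughly 0.91 to 1.10 around an estimate of 1.00. The two cumulative incidence curves would nearly overlap.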